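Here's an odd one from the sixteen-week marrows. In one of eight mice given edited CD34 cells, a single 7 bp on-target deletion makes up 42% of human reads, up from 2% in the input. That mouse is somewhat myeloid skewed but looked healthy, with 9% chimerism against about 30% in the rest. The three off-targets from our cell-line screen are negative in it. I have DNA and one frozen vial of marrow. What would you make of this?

My best bet is an engraftment bottleneck. With only 9% chimerism, a few stem cells may be supplying the graft, and one myeloid-biased clone could explain both findings. Still, if the target is autosomal and the deletion heterozygous, 42% of reads means about 84% of human cells, so it deserves a check.

Next comes measurement bias, from few human templates or a larger deletion hiding the other allele. True selection is less likely, whether from the edit or another lesion in that clone. An allele at 2% probably went into every mouse, which argues against the deletion itself driving growth. Three negative off-targets don't exclude a lesion elsewhere, partly because cell-line screens can miss sites edited in CD34 cells.

Start with the DNA. Repeat the PCR in independent replicates, and use ddPCR for the deletion and locus copy number against a human reference. If they disagree, trust ddPCR and redesign the amplicon. Also compare allele diversity across mice, and check whether this deletion is rising in others.

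If it holds up, thaw the vial once, sort CD33, CD19 and CD34 cells, and genotype each. Presence across lineages fits a dominant stem cell, while myeloid restriction with excess blasts is more worrying. Run a myeloid mutation panel and copy number analysis on the human cells against input. Sequence computationally predicted off-target sites in both too, with an unedited control.

If those are clean, report probable oligoclonal engraftment. A driver or recurrence would justify a new cohort with secondary transplants.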